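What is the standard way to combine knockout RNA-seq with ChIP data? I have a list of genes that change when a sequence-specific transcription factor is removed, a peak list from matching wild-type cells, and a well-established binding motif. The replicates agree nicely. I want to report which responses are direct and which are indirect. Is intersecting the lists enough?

Intersection can undercount direct targets, because occupied sites do not always produce peaks. Above all, keep responsive genes with a proximal motif as candidates.

1. Add other high-quality ChIP datasets. They may fill many gaps, although two negatives cannot prove a site empty.
2. Search every promoter for the motif, extending just downstream of the start site.
3. Treat a promoter peak over a motif as likely direct, ignoring diffuse gene-body enrichment. Treat genes with neither as likely indirect.
4. Report motif-only genes as possibly direct but unconfirmed, since chance matches are common. Favor proximal motifs and the factor's known pathways.

Losses can reach about a third, concentrated near start sites, but that estimate rests on one yeast complex. Some mammalian factors are missed mainly in closed chromatin. Check your own recovery of independently established sites, and compare start-site distance and accessibility for those found and lost.

Decide candidates by motif mutation or UV footprinting. The latter reads how bound protein changes pyrimidine dimer formation, so your motif must contain adjacent pyrimidines.

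1. Generate deep, replicated CPD-seq maps from irradiated cells and irradiated naked DNA, with targeted capture for a large genome.
2. Normalize to total dipyrimidine reads. For each position around each motif, on both strands, compute cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Use known sites as positives and several thousand motifs at least 100 bp into coding regions as negatives. Select positions by information gain, allowing both increased and decreased damage.
4. Train a classifier and score all motifs. A random forest is reasonable with a few dozen positives; with a handful, also try a neural network. Count misses and false positives in cross-validation, because ROC area can conceal them.
5. Verify that footprints disappear in a knockout kept out of training. Compare expression dependence across footprint-only, ChIP-only and shared targets.

Weak footprints may go undetected, and occupancy alone does not demonstrate regulation.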